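Hydrochloric acid is used in synthesis to remove a temporary protecting group while leaving everything else alone. On a very electron-rich ring, it can also remove bromine or replace it with chlorine, probably by reversing the bromination. Proton NMR can miss the chlorinated impurity.

Whenever a treatment reaches a second susceptible site, the desired compound dwindles and close relatives accumulate.

**Exercise**

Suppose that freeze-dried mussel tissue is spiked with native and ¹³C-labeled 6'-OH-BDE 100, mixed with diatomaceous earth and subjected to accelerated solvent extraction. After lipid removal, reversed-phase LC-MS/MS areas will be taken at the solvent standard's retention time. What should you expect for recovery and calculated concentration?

**Solution**

This plan also assumes that a vigorous treatment leaves the molecular framework untouched. Extraction takes the acid's place, and narrow integration, like the NMR check, can conceal the change. With sediment, extraction promotes conversion of both isotopic forms into an unidentified OH-pentaBDE eluting slightly earlier. If mussels behave likewise, apparent recovery will fall by roughly the fraction converted. The label will correct the concentration only if both forms convert equally and enough parent remains.

Here the remedy lies in integration, with no reagent to swap. First confirm that an extracted mussel spike, compared with solvent standard, shows the earlier product in both channels. If so, find the pair from the label in every run, and total parent and product in each channel before taking the ratio, including for calibrants.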